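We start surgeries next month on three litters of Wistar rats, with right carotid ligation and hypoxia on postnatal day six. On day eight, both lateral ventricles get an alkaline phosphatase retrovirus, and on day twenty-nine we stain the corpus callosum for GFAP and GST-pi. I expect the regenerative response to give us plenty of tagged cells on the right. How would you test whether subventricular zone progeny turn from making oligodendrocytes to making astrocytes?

Each tagged cell will descend from one that was dividing within reach of the virus around day eight. Such founders are chiefly progenitors, and on the right many will have just died. Stem cells persist and expand, but they are a small minority, so anticipate sparser labeling on that side.

Take a few pups on day ten and calculate R as right tagged cells over left tagged cells. Prepare about 1/R times as much right-sided tissue. There is too little evidence to borrow anyone else's value. Keep some hypoxia-only littermates to validate the left side as your baseline.

On day twenty-nine, recalculate R within the callosum and tabulate numbers and percentages, listing ambiguous cells separately. Each lineage's change in number equals R times its right-to-left ratio of percentages. Astrocytes could thus gain share while falling in number.

Before claiming a change of fate, examine proliferation on day eight and apoptosis over the following days. Preferential death in the oligodendrocyte lineage could produce the same shift.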